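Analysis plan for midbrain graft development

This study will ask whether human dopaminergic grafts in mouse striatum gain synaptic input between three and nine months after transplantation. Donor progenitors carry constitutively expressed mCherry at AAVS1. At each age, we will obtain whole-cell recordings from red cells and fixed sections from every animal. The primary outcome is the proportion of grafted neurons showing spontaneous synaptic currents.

Maturing neurons may silence mCherry despite its safe-harbor location, concealing a gain in connectivity. Because evidence is limited, we will measure each animal's targetable fraction, f, selecting STEM121-positive, MAP2-positive cells blind to mCherry and then scoring native fluorescence calibrated against live slices. With v denoting the proportion of red neurons receiving input, we will bound the outcome between f × v and f × v + 1 − f, before sampling error. Overlapping bounds across ages will prompt recordings from dark cells, subsequently confirmed as human neurons.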